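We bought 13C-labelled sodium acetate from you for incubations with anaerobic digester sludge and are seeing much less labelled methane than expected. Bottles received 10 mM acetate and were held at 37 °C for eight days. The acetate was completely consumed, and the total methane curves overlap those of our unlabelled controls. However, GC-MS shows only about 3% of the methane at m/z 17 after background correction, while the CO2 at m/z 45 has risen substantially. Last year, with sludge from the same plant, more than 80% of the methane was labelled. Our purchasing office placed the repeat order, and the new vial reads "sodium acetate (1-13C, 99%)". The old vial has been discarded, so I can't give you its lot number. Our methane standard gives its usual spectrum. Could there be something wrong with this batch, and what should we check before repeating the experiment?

The batch is probably fine, but the label is in the wrong position for your experiment. Sodium acetate (1-13C) is labelled at the carboxyl carbon, which acetoclastic methanogens release as CO2, while the methane comes from the methyl carbon. That explains the normal gas production and the rise at m/z 45, with a little labelled methane formed by reduction of that CO2. Last year's result strongly suggests that you had 2-13C or doubly labelled acetate.

Before repeating, I'd take these steps.

1. Compare the product description on last year's invoice or packing slip with the new order. Your purchasing office should have it, and you won't need the lot number.
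2. Order sodium acetate (2-13C, 99%) to label the methane. Choose the 1,2-13C2 form if you also want labelled CO2 or the strongest labelling of biomass. Put the label position on the requisition and mark it "no substitutions".
3. Run a small trial with duplicate bottles of the new material, the current 1-13C acetate and unlabelled acetate, again at 10 mM and 37 °C. With 2-13C, most of the methane should appear at m/z 17, with some dilution by methane from the sludge itself. Preincubating the sludge for a few days without feed reduces that dilution.

If the 2-13C bottles give a large rise in labelled CO2 and much less labelled methane than last year, the sludge may have shifted towards syntrophic acetate oxidation, which is favoured by high ammonia or temperature. In that case, ask the plant about operating changes. There is no need to invoke this for your present result.

Keep the current vial and your data, because paired 1-13C and 2-13C incubations are a useful way to distinguish the two pathways. If your order actually specified 2-13C, send us the order number and a photograph of the vial showing its lot number so that we can investigate. The certificate of analysis or a quick proton NMR will confirm the label position.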